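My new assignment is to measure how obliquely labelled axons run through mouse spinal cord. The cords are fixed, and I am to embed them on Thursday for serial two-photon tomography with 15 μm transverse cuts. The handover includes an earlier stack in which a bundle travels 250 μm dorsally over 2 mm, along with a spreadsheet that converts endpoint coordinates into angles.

That spreadsheet would count accumulated plane drift as anatomy. Even well-matched neighbouring images could hide enough creep to explain all 250 μm, so the old angle is unconfirmed. On Thursday I must add 90 μm fluorescent agarose beads, whose centres should stay fixed across sections. I will match those centres between planes and solve for every plane's offset jointly by least squares, weighting by inverse variance and pinning one plane at zero. That measures our own rig's drift, Δd_y, and the spreadsheet formula becomes arctan[(Δy − Δd_y)/Δz].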